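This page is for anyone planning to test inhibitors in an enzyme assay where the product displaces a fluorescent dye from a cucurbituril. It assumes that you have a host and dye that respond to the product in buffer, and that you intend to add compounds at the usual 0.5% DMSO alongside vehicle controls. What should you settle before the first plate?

1. Use aqueous stocks where possible. DMSO can dim the reporter and erase most of the window, which vehicle controls cannot restore.
2. If cucurbit[6]uril and DSMI must be used with DMSO stocks, dilute separate reactions 100-fold into the reporter. This pair needs 0.005% DMSO or less.
3. With other pairs, first titrate DMSO from 0 to 0.5% without enzyme, with and without product, because they may be far more tolerant.
4. Keep one well if the gap stays near full size and well above noise, since dilution is costly. Otherwise, dilute to the highest harmless level.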